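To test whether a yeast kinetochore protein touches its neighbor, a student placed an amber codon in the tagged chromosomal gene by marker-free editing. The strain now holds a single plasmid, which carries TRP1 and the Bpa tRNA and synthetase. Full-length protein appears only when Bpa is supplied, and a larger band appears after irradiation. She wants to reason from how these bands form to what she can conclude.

First establish what fills the amber position. Cross-linked product equals full-length protein multiplied by the fraction containing Bpa and by the probability of capturing a partner. A leucine tRNA gene upstream of LEU2 in pESC-LEU reportedly depresses incorporation, shrinking that product, and calls for an HpaI–SfoI deletion. Her sole plasmid uses TRP1, so no LEU2 fragment adds copies of that gene. The ordinary reading therefore stands. Dependence on Bpa supports incorporation, and the light-dependent shift indicates a nearby molecule, whose identity she can now check.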